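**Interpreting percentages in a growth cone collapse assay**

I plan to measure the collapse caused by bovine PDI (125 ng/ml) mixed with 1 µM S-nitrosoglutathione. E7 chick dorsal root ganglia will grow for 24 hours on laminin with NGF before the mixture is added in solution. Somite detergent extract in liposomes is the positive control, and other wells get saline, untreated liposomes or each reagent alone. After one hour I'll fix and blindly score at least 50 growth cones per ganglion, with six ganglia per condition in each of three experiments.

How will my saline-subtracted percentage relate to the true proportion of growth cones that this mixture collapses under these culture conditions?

A collapse assay takes a snapshot of growth cones, classing each as spread or as having lost its lamellipodia and most filopodia. Some look collapsed in any culture, through normal cycles of extension and retraction or the disturbance of adding liquid. Saline wells measure that background under the same handling and fixation. Reagents added to the medium reach the exposed growth cones directly, and PDI is a soluble protein that needs no carrier. The liposomes serve to present the membrane proteins in the somite extract once detergent is removed.

PDI might have a different potency if it were concentrated on a liposome surface. That would matter if you were ranking it against the extract molecule for molecule. Your question concerns the soluble mixture itself, however, and saline is its matching control. The extract only confirms that the cultures can respond, and it has untreated liposomes as its own control. Neither enters your subtraction.

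Your saline-subtracted percentage is therefore a fair estimate of the proportion of all growth cones that are collapsed at one hour because of the mixture. If, for illustration, 60% are collapsed with the mixture and 15% with saline, it has collapsed an extra 45 in every 100. To express that as a share of those that would otherwise have been spread, divide by the 85% available, giving about 53%, and state which denominator you used. The wells with each reagent alone will show whether the effect needs both.

You will have at least 900 growth cones per condition, so counting error will be roughly two percentage points on the difference, and variation among ganglia and experiments will probably be larger. Subtract the saline value within each experiment, then report the mean and spread of the three differences alongside the raw percentages.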